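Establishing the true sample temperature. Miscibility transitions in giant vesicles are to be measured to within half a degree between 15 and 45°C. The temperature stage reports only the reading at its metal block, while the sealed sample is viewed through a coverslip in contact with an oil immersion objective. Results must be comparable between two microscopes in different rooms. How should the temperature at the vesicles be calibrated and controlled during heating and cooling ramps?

Calibrate each microscope with a sensor inside a dummy chamber, because the oil objective can pull the sample several degrees towards room temperature.

1. Check a fine thermocouple or thermistor against a reference good to 0.1°C, then seal it at the imaging position.
2. Make the objective track the stage using a circulating water collar. An air objective is simpler if resolution allows.
3. With the objective oiled and focused, record sample against block temperature every 5°C in both directions, noting room temperature.
4. Near transitions, ramp at about 0.2°C per minute, slowing if heating and cooling disagree.
5. Cross-check both microscopes using DMPC (about 24°C), DPPC (about 41°C) and one shared vesicle batch.

Keep illumination low, since photo-oxidation shifts miscibility temperatures, and use dry air against condensation.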